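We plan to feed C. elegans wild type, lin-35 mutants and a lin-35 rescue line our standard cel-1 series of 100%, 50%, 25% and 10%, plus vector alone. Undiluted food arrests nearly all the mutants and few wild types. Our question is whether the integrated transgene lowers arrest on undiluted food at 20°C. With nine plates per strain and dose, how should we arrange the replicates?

Your series takes wide steps down from a barely sufficient treatment, and such steps can jump over a whole transition. With cel-1, a one-third replacement by vector can leave lin-35 arrest near 5%, probably because of a knockdown threshold. People seeking greater sensitivity therefore need close mixtures between 50% and 100%, and a low baseline.

That matters when the answer lies inside the transition. You are seeking a decrease at full strength, where mutant and wild type are already far apart. Arrest may well collapse by 50%, but that cannot change your comparison.

Keep the series. Run three plates per strain and dose on each of three days, with fresh cultures each day. Score blind, and compare the undiluted arrest fractions within days, treating each day as an independent replicate.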